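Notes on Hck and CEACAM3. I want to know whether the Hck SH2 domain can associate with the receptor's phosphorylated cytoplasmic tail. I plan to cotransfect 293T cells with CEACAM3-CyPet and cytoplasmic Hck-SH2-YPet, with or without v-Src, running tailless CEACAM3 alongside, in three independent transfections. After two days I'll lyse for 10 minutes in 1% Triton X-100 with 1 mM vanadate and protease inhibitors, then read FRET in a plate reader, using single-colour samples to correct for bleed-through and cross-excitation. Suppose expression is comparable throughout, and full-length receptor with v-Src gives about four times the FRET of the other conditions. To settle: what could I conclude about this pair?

Let's follow the receptor tail from synthesis to the final number. CEACAM3 reaches the membrane with its tail and CyPet facing the cytosol, where v-Src can phosphorylate the tyrosines and Hck-SH2-YPet can reach them. Some receptor stays unphosphorylated, and some SH2 binds other v-Src substrates. Both reduce our signal.

Now we add Triton. Receptor moves into micelles, with perhaps some left in insoluble material, and vanadate protects its phosphates. Protease inhibitors limit the release of free fluorophores, while dilution lets some complexes fall apart. Again, we mostly lose signal. Could we also gain it, because lysis mixes proteins that never met? Complexes can certainly form in the lysate, but to mislead us, lysis would have to remove a barrier that matters to our question. These partners already share the cytosol, and we are asking whether they can associate, so binding after lysis still counts.

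Next, we excite CyPet, and its energy either leaves as cyan light or heat, or passes to a YPet within roughly 10 nm. Our single-colour samples correct for bleed-through and direct YPet excitation. Could the tags themselves stick together? This pair has some tendency to, but that would need to depend on both v-Src and the tail to explain a fourfold difference. At comparable expression, our controls carry the same background, and dissolving the membrane largely removes chance crowding. A bridging protein remains formally possible, although an SH2 domain binding the phosphorylated ITAM-like motif is much the simpler explanation.

So we can conclude that the Hck SH2 domain associates with CEACAM3 in a way that requires the cytoplasmic tail and is driven by v-Src, as expected for binding to the phosphorylated tail. The close proximity strongly favours direct binding. Whether full-length Hck is recruited during bacterial uptake is a separate question, but this design answers the one we asked.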